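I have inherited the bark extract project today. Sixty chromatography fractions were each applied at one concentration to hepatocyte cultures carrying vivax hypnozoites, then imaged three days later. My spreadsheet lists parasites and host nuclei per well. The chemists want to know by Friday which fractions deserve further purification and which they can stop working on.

I cannot drop fractions just because their parasites are still there. Counts fall when damaged parasites are cleared, and injured hepatocytes appear to clear them poorly. An active fraction applied too strongly could therefore resemble vehicle.

I will flag all fractions with about 20% or more nuclei loss, however many parasites remain, and rerun them diluted tenfold and a hundredfold. I am looking for reproducible inhibition with nuclei intact. Most will probably just be toxic, and I have no evidence on how often this rescues an extract, but they stay undecided until then.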